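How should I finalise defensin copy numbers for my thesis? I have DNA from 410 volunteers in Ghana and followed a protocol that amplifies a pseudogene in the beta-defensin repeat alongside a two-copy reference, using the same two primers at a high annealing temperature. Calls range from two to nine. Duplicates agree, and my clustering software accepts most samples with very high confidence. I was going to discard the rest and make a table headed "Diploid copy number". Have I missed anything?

Yes. Your paralog ratio test counts only the copies that amplify. Pseudogenes collect poorly catalogued variants, and stringent annealing means that one under a primer can silence a whole copy. The sample then sits neatly in the next cluster down, in both duplicates, with high confidence.

1. Measure other sites, preferably in functional genes. This matters most. Use multiplex ligation-dependent probe amplification, or about three ratio tests with non-overlapping primer sites and different references. Include your best-clustered samples.

2. Tabulate signed differences before averaging anything. A subset consistently one lower in one assay suggests dropout. Losing one of the two reference copies would, in principle, double the ratio instead.

3. Amplify discordant samples with primers outside the original sites, then clone and sequence to separate the paralogs. With N true copies, expect the variant in about one of N target clones, so high counts need many more clones. Confirm that variant clones fail under assay conditions and normal ones amplify.

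4. Calculate q as missed copies divided by total copies. If variants are randomly distributed, the chance of undercounting is 1 − (1 − q)^N. For illustration, q = 0.02 gives about 8% at four copies and 15% at eight. Evidence on real rates is limited, and they vary with primers and population, so use your own.

5. Head unconfirmed results "Copies detected by single-locus paralog ratio test" and enter the observed integers. Add the footnote "Not independently confirmed; primer-site variants can cause undercounting, usually by one copy." A three means probably three, possibly four. Never raise an individual call without evidence.

6. Compare your distribution with multi-marker results from similar populations. Inspect the rejected calls too, because they can concentrate at high counts, and discarding them would lower the distribution further.

Wherever independent markers agree, the concern largely disappears and your original heading is fine.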